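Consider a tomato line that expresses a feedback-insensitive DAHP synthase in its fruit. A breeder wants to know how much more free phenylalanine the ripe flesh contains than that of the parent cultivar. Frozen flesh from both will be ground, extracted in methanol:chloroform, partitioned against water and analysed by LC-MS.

Such fruit may accumulate arogenate, about half of which becomes phenylalanine during unbuffered preparation. Arogenate-rich Arabidopsis leaves read up to sixfold too high, though the error in tomato is unknown. Working cold, partition with 1% 2-amino-2-methyl-1-propanol at pH 10, freeze-dry the upper phase and resuspend in 80% methanol containing 1 mM NaOH. This limits conversion to 1–5%. Separate the compounds chromatographically and identify phenylalanine by retention time, since arogenate also gives its ions. First prepare split extracts of both genotypes each way. If water raises phenylalanine but not tyrosine or tryptophan, adopt the alkaline preparation.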